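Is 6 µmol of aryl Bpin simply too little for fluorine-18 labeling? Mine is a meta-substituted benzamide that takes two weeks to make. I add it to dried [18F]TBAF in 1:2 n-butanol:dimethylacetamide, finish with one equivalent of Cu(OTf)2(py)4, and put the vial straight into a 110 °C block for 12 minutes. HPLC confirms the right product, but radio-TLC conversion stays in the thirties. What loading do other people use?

Most people would reach for more boronate, but adding copper last may be what is holding you back. Stir the copper complex with your dried, redissolved [18F]TBAF for 5 minutes at room temperature, then add the boronate and heat as usual. With so little precursor, that can give about twice the conversion, whereas extra boronate eats into your stock on every run. The thinking, still unproven, is that copper binds fluoride first and then transmetalates more readily. This has not been widely tested, so repeat both orders at 6 µmol before changing the loading.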